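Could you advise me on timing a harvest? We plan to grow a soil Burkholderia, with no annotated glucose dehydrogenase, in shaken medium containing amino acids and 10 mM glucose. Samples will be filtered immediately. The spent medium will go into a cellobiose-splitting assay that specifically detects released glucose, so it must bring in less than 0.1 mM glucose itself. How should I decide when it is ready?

Cells feeding on in the sample tube would be the usual concern, but immediate filtration deals with that.

You will be watching a substance disappear, and several processes can contribute to a disappearance. That misleads whenever the whole loss is credited to one of them. Burkholderia, even without that annotation, can oxidize much of its glucose to gluconate in the medium, so anyone equating glucose loss with carbon uptake would overestimate uptake.

Your question, however, concerns only the glucose that remains. Gluconate may well accumulate, but a glucose-specific assay won't register it, and your background falls equally whichever route the glucose takes. Use an ordinary enzymatic glucose assay with standards bracketing 0.1 mM, and harvest once the filtrate reads below your limit.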